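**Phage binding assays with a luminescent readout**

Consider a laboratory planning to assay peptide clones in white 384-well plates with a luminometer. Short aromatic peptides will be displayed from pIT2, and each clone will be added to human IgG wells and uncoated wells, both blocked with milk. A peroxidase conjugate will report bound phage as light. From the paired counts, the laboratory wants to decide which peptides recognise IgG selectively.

Discarding every clone with bright milk-only wells can lose a useful ligand. A luminometer reports retained phage just as an absorbance reader does, and pIT2's 27-residue His/myc linker can cause phage bearing a selective peptide to be retained without any target. A three-alanine spacer lowers this background while preserving target binding. That benefit is known for a single aromatic IgG-binding peptide, so confirm it for each new sequence.

Look first at non-displaying phage. If they are equally bright, correct the blocking, washing, dose or detection. A dim stop-codon control, however, cannot clear the linker, because it displays none.

Where the background belongs to the peptide clone, delete the linker by inverse PCR, leaving exactly three alanines between the unchanged peptide and p3. Use an anti-phage conjugate, as neither tag remains, and repeat the paired wells with the non-displaying control.

Retain clones whose IgG counts now clearly exceed their milk counts. Reject a peptide as nonspecific when it binds milk as strongly as IgG both on the short spacer and in synthetic form.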